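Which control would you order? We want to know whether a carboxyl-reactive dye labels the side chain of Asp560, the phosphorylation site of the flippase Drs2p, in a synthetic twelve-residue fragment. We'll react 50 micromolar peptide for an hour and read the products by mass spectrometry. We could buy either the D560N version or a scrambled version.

Whenever one substitution is meant to remove one property, I ask what else depends on that spot, because side damage gets blamed on the target. In bacteria, deleting a dispensable gene can appear lethal, possibly because essential neighbours lose expression. Your substitution has such a side effect in yeast: D560N sharply reduces expression of Drs2p and its partner Cdc50p, making the normally yielding E342Q the better inactive enzyme.

That shortfall, however, requires cells to be making the complex. Your fragment is chemically synthesised, has no partner, and goes in at a concentration you choose.

Order D560N. It removes the very carboxyl group you're asking about, whereas scrambling merely moves it. Run both peptides at 50 micromolar as planned, and, since other carboxyl groups can also react, use fragmentation spectra to look for a dye adduct at position 560 that is absent from the asparagine version.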